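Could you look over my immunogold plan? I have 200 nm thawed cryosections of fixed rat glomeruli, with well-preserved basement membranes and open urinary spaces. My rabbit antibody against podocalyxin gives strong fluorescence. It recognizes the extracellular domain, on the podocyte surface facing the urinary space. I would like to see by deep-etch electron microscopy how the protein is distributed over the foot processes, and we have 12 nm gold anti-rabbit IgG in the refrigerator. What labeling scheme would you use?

Use your primary followed directly by the gold you have. Gold secondaries can label poorly when the epitope is buried in dense matrix, such as the glomerular basement membrane, probably because the particles struggle to enter. That calls for an unconjugated bridging antibody and gold against the bridge's species. Your epitope faces the open urinary space, so the conjugate has no such matrix to cross. A bridge would add an incubation and up to roughly 10–15 nm of positional uncertainty that you have no reason to accept.

1. Refix the sections in 4% paraformaldehyde for 20 minutes, wash, and quench with 50 mM glycine in PBS.
2. Block in 2% BSA/PBS, then apply the primary overnight at 4°C.
3. Give three 20-minute PBS washes.
4. Apply the gold anti-rabbit at about 1:15 for two hours at room temperature.
5. Give three 10-minute washes and fix in 2% glutaraldehyde before making replicas.

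Carry a section without primary alongside to measure background, and count particles per length of podocyte surface in both.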